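The inhibitor PR-957 blocks β5i, a subunit found in several kinds of proteasome, the cell's protein-degrading machine. One kind needs extra inhibitor, possibly because of a neighbouring subunit. Calibrate on a sensitive kind, and the surviving activity gets credited to the wrong subunit. Whatever an insufficient treatment leaves behind is easily misclassified.

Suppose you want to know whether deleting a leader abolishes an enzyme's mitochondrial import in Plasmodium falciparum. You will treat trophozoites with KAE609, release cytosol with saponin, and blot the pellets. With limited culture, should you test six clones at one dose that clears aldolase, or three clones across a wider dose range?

The first design calibrates on one substance and measures another, so anything needing stronger treatment will appear exempt from it. Aldolase stands where the sensitive proteasome did, and unreleased cytosolic enzyme would be credited to mitochondria. You could wrongly call the leader dispensable.

Choose the range. For unknown reasons, a cytosolic enzyme can outlast aldolase at 100 nM yet leave completely at 1 µM.

1. Use synchronized 30–34 h trophozoites in normal-sodium medium, and saponin validated for drug-dependent aldolase release.
2. Treat for 2 h with vehicle, 100 nM or 1 µM KAE609, then add saponin directly to 0.05%.
3. If aldolase remains, check stage and saponin before raising the dose.
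4. Confirm that a soluble mitochondrial marker stays, and judge import from the 1 µM pellet.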